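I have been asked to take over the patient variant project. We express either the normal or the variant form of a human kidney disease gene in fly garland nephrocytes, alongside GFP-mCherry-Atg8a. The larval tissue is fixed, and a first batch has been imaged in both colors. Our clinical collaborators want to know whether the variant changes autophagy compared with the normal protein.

My instinct is to tally red dots, but what would they mean here? These cells are so degradative that they probably consume the reporter before big, scorable vesicles become visible. The red signal may partly be aggregates of cleaved mCherry, which also rules out a color ratio. If the variant stalls autophagy, reporter will pile up, and I could wrongly call it an activator.

What I need is the GFP remaining in the entire cell, with less green meaning more autophagy. I will draw outlines in the nuclear plane, subtract background from each mean, and reduce each larva to one average. Dividing by the mean of neutral control larvae gives me an index on which to compare the two proteins. That control needs a filler UAS transgene so that reporter production is comparable.

Not every lab sees this behavior, so I must see Tor RNAi push the index below one and Atg5 RNAi push it above one myself. Before telling the clinicians anything firm, I also want unchanged plain GFP and supporting electron micrographs.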